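More cups must mean more drinking, or so I thought on skimming the Hydra work. Gadolinium gives this little animal many more of the cups that its cells use to engulf fluid, but no detectable gain in labelled vesicles. Perhaps the cups abort, or perhaps the vesicles are not acidic enough for the dye to show.

Likewise, a bacterial gene can keep its reading frame when a repeat lengthens, yet the single added amino acid can inexplicably leave the enzyme without detectable activity. Both tempt me to score a prerequisite as an achievement.

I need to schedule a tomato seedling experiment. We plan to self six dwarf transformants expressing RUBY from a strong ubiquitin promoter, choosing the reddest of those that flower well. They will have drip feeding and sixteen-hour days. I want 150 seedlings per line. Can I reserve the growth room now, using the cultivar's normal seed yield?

Flowering is another prerequisite, and can look normal when fertilisation fails. Blossoms correspond to the cups and the intact frame, and seeds to the vesicles and the working enzyme. My likely error is paying for a half-empty room.

There is a close precedent. Deep red lettuce expressing RUBY from its native ubiquitin promoter can thrive and make yellow pollen, yet set about 0–50 selfed seeds, apparently through male sterility. For my tomatoes, that is only a suspicion.

I'll book after counting seed. From the first truss, I'll self some flowers and cross others with wild type in both directions. A male defect should show as good seed set only where the pollen is wild type. If so, I'll keep supplying that pollen, or try a weaker cassette.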